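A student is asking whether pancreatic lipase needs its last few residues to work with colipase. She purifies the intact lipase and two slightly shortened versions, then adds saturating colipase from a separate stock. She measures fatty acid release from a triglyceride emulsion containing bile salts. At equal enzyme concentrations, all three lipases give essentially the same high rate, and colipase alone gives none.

**When can mixing separately purified proteins misidentify an essential region?**
It can do so when a truncation needs its partner as a chaperone during synthesis. Made alone, that truncation may bind the partner yet stay inactive, so it needs testing by co-expression.

**Does that concern apply here?**
It does not. The problem causes a false loss of activity, and both shortened lipases are fully active.

**How should she proceed?**
She should keep mixing, divide each rate by the intact lipase's rate, and report the residues as dispensable under these assay conditions.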